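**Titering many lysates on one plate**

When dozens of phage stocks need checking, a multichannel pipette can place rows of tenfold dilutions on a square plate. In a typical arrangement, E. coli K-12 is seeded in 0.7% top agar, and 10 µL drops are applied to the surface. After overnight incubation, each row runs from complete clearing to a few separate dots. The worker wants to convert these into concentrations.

Each dot appears when successive rounds of infection clear enough lawn to be seen. The count therefore depends on the gel as well as the stock. Traditional top agars of 0.5–0.75% keep plaques small and may reveal only a half or a quarter of those a softer layer would show.

Begin instead with 0.3% bacteriological agar over a 1.5% base. Although agarose offers a firmer surface for spotting, the same low percentage can produce fewer plaques, with diameters reduced by half or more. Restricted phage movement is the presumed reason.

These expectations derive from one phage in whole-plate assays and need local confirmation. Spot a single dilution series on duplicate lawns made with 0.2%, 0.3% and 0.5% agar, and perform three independent repeats with constant cell density, depth and incubation. For these drops, PFU/mL = plaques ÷ (0.01 × dilution).

Identify the range in which softening no longer increases log titer. Within it, standardize on the softest gel that sets reliably and leaves plaques distinct. If plaques merge within drops, count them on whole plates.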